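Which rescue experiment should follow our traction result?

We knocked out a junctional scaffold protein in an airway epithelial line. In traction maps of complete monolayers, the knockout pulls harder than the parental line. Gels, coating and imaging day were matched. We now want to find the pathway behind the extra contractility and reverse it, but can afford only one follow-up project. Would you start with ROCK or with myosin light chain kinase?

Before choosing, find out whether there is extra contractility to explain. Control epithelial traction can drop to roughly a third as coverage goes from about 80% to complete. A knockout that stays at a middle value would give your result while pulling less than the parental line before closure. A myosin pathway inhibitor could then look like a rescue simply because it lowers traction generally.

1. Grow both genotypes to about 80% coverage and to full closure, and measure all four conditions together. This matters most. Never count nearly closed fields as closed, and don't substitute sparse cells for the 80% sheets.
2. Pilot the seeding so that every condition is ready after the same culture time, allowing for slower knockout growth. Intermediate coverages will help locate any transition.
3. Begin with two or three gels per condition in three or more independent experiments.
4. Log coverage, cell density and T = sqrt(mean(tx² + ty²)) for every field, where tx and ty are the traction components. Include only area under cells and keep reconstruction settings fixed.
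5. Average within gels and then within experiments. Find E = ln(T_knockout / T_parental) at each coverage, and estimate E_closed − E_80% with a confidence interval across experiments.
6. Graph absolute traction against coverage and against density, since reduced crowding could contribute. Call a response flat only if its interval is narrow and the traction exceeds noise.

If the knockout pulls harder in both states, pursuing myosin regulation is reasonable. If parental traction falls and the knockout stays flat, study why the knockout lacks that fall, and define rescue as restoring it. Your rescue assay will then need both coverages.

The evidence for this kind of reversal comes from MEK inhibition in a narrow setting, and its mechanism is unproven. These measurements will tell you whether it applies to your knockout.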